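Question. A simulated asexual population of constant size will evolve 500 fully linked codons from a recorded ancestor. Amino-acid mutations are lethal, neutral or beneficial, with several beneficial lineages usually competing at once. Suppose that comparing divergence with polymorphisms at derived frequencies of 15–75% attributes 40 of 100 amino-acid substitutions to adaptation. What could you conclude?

Model answer. A bottleneck distorting allele frequencies is the obvious worry, but population size is constant.

The calculation does set aside its commonest variants, and a trimmed sample misleads if the trimmings contain something needed. When linked sweeps fix weakly deleterious mutations, variants above 75% carry the evidence, and excluding them tends to overstate adaptation.

That requires a supply of weakly deleterious passengers. Here lethal mutations cannot spread, and neutral ones are already represented at middle frequencies. What lingers in excess near fixation is beneficial mutations delayed by their rivals. This is clonal interference, the regime for which 15–75% is the appropriate window. Counting those variants would treat adaptive changes as non-adaptive and lower the estimate.

Keep the window, and report evidence of substantial adaptation, estimated at about 40% of amino-acid substitutions, noting that this may be low because competing beneficial mutations also occur at middle frequencies.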